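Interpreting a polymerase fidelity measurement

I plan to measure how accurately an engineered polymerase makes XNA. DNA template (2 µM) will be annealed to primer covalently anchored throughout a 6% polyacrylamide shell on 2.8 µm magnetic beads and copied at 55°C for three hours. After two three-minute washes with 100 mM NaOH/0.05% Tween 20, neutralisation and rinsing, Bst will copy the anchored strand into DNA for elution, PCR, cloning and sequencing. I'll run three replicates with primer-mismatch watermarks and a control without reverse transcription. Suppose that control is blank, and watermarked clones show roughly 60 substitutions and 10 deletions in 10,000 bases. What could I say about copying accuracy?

The counts give about six substitutions and one deletion per thousand bases. The question is whether the handling or the other copying steps contribute appreciably to them.

Sodium hydroxide is intended to strip the template, but it also promotes cytosine deamination, as does prolonged warmth. Six minutes in 100 mM alkali at room temperature and three hours at 55°C should together give very roughly one lesion per ten thousand cytosines or fewer, far below the observed rate. Alkali would cleave an RNA-like backbone, but common XNAs lacking a 2′-hydroxyl tolerate brief exposure, and breakage would mainly reduce yield. Radicals used to form the shell precede template addition, the magnetic core is separated from most of the reaction, and Tween is benign here. None is a likely source of 70 errors.

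The gel could retain DNA template, which would make copying look too accurate. However, a thin 6% shell exchanges short strands quickly relative to the washes. The blank control argues against amplifiable carryover, and the watermark identifies products descended from the extended primer.

The sequenced molecules have also passed through Bst and PCR. PCR should contribute roughly one substitution per thousand bases or fewer, and much less with a proofreading enzyme. Bst reading XNA could contribute a substantial share, and a chemically synthesised template could supply many of the deletions. These contributions set what the number describes.

The supported statement is that the complete DNA-to-XNA-to-DNA cycle has an error rate of about 7 × 10⁻³ per base, or 99.3% accuracy, with a counting interval of roughly 5.5–9 errors per thousand. Substitution accuracy alone is about 99.4%. This is a valid aggregate fidelity for recovered full-length products under these conditions. The engineered polymerase is probably at least that accurate on those products, although its individual error rate cannot be separated from that of Bst.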